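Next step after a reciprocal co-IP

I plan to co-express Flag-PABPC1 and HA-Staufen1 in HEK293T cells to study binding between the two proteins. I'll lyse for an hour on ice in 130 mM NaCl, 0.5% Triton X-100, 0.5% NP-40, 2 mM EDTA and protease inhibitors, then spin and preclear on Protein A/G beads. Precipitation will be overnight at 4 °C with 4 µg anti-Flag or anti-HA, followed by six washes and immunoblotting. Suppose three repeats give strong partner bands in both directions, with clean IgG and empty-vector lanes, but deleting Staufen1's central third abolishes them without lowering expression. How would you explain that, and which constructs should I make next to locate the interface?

The likeliest explanation is that both proteins ride on the same RNAs and the deletion weakens Staufen1's RNA binding, so I wouldn't map an interface yet. PABPC1 binds poly(A) tails, and Staufen1's central third overlaps its main double-stranded RNA-binding domains, dsRBD3 and dsRBD4. Your lysis has no nuclease, so RNA bridges could give reproducible, reciprocal bands with clean controls.

First repeat the co-IP with and without RNase A plus Benzonase, supplying magnesium in place of EDTA and confirming RNA digestion. The most useful next construct is full-length Staufen1 with point mutations that disable RNA binding. If association survives digestion, make single-domain deletions and test direct binding with purified, RNA-free proteins.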